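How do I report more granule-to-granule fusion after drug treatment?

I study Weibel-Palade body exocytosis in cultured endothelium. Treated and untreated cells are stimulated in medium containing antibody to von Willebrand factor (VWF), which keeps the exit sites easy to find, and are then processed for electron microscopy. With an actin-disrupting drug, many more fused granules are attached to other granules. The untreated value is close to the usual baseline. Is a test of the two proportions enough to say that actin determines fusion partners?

Best answer: That conclusion would credit actin with an effect that may require your antibody. Actin disruption alone can leave fused granules open for over five minutes while neighbouring sites stay separate. Antibody alone also changes little. Together they can take cumulative fusion from around a tenth of events to around half, so your normal baseline is no reassurance. The likely reason is that trapped VWF stalls clathrin-mediated retrieval, leaving fusion machinery on the open granule.

Run four groups: drug and vehicle, each stimulated with and without antibody. Fix, leave unpermeabilised, and label external VWF with antibody and 10 nm gold. In serial sections, find the fraction of fused granules clearly touching another granule.

Report drug minus vehicle without antibody as the drug's own effect. Then calculate:

Interaction = (drug − vehicle with antibody) − (drug − vehicle without antibody).

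If the rise needs antibody, interpret it as obstructed release. Those rough figures come from limited work with phorbol ester, and the retained machinery has not been seen directly, so let your own four groups decide.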